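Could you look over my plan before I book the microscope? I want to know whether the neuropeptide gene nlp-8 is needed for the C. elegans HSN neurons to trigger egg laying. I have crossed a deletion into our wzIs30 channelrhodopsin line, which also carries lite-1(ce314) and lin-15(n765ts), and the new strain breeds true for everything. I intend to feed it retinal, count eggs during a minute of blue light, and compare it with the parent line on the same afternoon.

Add one cross first. Two copies of wzIs30 disrupt HSN development in some animals, and damaged neurons could pass for lost peptide signaling. Your parent line cancels this only if the deletion leaves susceptibility unchanged, which you cannot assume. Heterozygotes normally have intact HSNs and respond readily to light.

1. Build and genotype mutant and control strains lacking wzIs30, keeping lite-1 and lin-15 homozygous.
2. Mate mutant males homozygous for wzIs30 to the transgene-free mutant hermaphrodites. Cross the two control strains likewise.
3. Pick YFP-positive late L4 hermaphrodites. Their fluorescence comes from the father, so they are heterozygous cross progeny.
4. Give them all-trans retinal for 24 hours, keeping some without it. Illuminate about 20 per group for 60 seconds, recording eggs, latency and nonresponders.
5. Examine HSN cell bodies, processes and vulval synapses by YFP in every genotype.

Cross afresh for each experiment, since selfing restores homozygotes. The damage has only been described qualitatively, so your own imaging matters. If mutant HSNs still look abnormal, you cannot blame fewer eggs on signaling alone.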